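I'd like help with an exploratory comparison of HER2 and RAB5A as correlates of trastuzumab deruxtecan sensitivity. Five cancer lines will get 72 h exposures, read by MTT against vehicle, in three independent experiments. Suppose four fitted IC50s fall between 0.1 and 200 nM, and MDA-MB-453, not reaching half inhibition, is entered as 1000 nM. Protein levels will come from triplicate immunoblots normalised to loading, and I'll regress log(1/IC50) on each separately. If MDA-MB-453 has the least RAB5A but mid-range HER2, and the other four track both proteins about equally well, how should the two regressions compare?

I'll start with what MTT responds to, which is the total reducing activity in a well. Failing to reach half inhibition could reflect poor drug delivery, but also payload resistance, slow growth, or arrested cells that remain metabolically active. Over 72 h with a topoisomerase I payload, those are realistic alternatives. They affect why MDA-MB-453 looks resistant, though they don't move its position in these regressions.

Next I wonder about the 1000 nM entry, since the true IC50 could be much higher. On the log(1/IC50) scale in nM, the four fitted lines lie between 1 and about −2.3, and the stand-in sits at −3. Provided the doses went beyond 200 nM, this line is the least sensitive whatever value I assign. Moving it to 10,000 nM would change both R² values, and could worsen the RAB5A fit if it overshoots the trend. But an extreme response at mid-range HER2 adds scatter that HER2 can hardly explain, whereas at the lowest RAB5A it lies in the expected direction. An underestimate is therefore very unlikely to reverse the comparison.

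What would I see if RAB5A had no role at all? A line resistant for some other reason would have the least RAB5A roughly one time in five by chance, producing much the same picture. Since the other four track both proteins equally, the distinction rests on that one line.

I expect RAB5A to give the stronger positive correlation and higher R², with HER2 weakened by MDA-MB-453 falling well below its trend. That is a fair exploratory result. I'd mark the point as censored, show the fits with alternative stand-ins, and note that omitting it leaves the two proteins about tied. It would nominate RAB5A for follow-up without establishing that it controls sensitivity.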